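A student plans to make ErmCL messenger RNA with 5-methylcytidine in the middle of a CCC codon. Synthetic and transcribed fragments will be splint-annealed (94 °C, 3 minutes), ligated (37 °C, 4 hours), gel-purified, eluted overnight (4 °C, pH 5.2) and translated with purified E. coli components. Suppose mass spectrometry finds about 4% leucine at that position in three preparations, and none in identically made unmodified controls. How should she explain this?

Let's start with what differs between the two messages besides the methyl group. If 5-methylcytidine deaminates, we get 5-methyluridine, and the codon reads as CUC, which is leucine. The control won't fully cancel this, because ordinary cytidine deaminates a few times more slowly and comes from a different building block.

So can handling convert 4%? Near neutral pH at 94 °C, we expect very roughly one deamination per million sites per second, so three minutes gives about 0.02%. Four hours at 37 °C adds much less, as does the cold elution, even at pH 5.2. We are about a hundredfold short, and the clean control argues against unexpectedly harsh conditions.

What about 5-methyluridine already in the synthetic fragment, from the building block or deprotection? Three preparations from one lot would share it. However, we would need several percent at that site, whereas sound reagents and standard deprotection should give well under 1%. That is unlikely, and nucleoside LC-MS on a digest of the fragment could exclude it. Gel purification or a routine intact mass would miss the one-dalton change.

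Her best explanation is therefore that 5-methylcytidine at the second position causes occasional misreading of this proline codon as leucine, plausibly by the CUC-reading tRNA accepting a C–A mismatch. Deamination during her procedure is far too slow to account for it. She should report roughly 4% miscoding in this purified system, with the tRNA mechanism as a proposal.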